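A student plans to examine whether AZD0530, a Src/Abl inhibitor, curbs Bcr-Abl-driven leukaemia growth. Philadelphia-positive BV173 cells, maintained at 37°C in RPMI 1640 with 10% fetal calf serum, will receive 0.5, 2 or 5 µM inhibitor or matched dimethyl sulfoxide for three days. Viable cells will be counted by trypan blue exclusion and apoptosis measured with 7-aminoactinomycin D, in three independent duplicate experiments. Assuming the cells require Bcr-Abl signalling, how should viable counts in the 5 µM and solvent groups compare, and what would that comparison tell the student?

Trypan blue counting works best on freely dispersed cells that can be sampled evenly and that lose membrane integrity when they die. BV173 cells grow in suspension and meet these conditions well, with no detachment step to damage cells or lose dead ones. Early apoptotic cells still exclude trypan blue and stain only weakly with 7-aminoactinomycin D, so some dying cells will be scored as viable. Over three days, however, lost divisions and completed deaths accumulate, so this lag should only modestly understate the effect.

A more serious possibility is that 5 µM inhibitor harms cells regardless of Bcr-Abl. To explain a large fall in counts, it would have to be broadly cytostatic or lethal at that concentration. AZD0530 inhibits Src and Abl enzymes at nanomolar concentrations, with higher levels needed in cells, and many lines that do not depend on these kinases tolerate low micromolar exposure reasonably well. Some off-target contribution at the top dose is possible, but it is unlikely to dominate in cells that depend on a known target. An effect already visible at 0.5 or 2 µM would support that reading, and the matched solvent accounts for dimethyl sulfoxide.

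The remaining limit is attribution between targets. Src family kinases participate in Bcr-Abl signalling, and the drug inhibits both at these doses, so cell counts cannot apportion the effect between them.

Viable counts at 5 µM should be clearly lower than in the solvent group, probably with a graded response across doses and more cells stained by 7-aminoactinomycin D. This would show that AZD0530 curbs growth of these Bcr-Abl-dependent cells, with increased staining indicating that death contributes. The result would be consistent with blockade of Bcr-Abl/Src signalling. A further claim of selectivity or direct Bcr-Abl inhibition would need a Philadelphia-negative comparison line and a phosphorylation readout, respectively.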